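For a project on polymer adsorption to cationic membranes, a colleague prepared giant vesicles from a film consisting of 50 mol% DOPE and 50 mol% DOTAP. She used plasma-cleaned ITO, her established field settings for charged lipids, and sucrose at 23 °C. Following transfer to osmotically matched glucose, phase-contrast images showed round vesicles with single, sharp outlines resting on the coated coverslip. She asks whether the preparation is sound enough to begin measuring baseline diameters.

The preparation is reasonable, and she can begin measuring without changing her swelling temperature.

The thing to check with this lipid pair is what else is in the film. When it carries about 5 mol% aromatic dye, connections between bilayers can appear from around 20 °C upward, and these are thought to prevent swelling. Such formulations need electroformation near 3 °C, because clean electrodes and stronger fields do not rescue them on the bench.

Her two lipids account for the entire film, and she sees the vesicles by phase contrast. There is no dye to alter the packing. Equimolar DOPE/DOTAP alone remains lamellar between 4 and 60 °C, so 23 °C is comfortably within range. Settled vesicles with clear outlines are also what successful swelling should produce.

She should sample fields systematically, exclude nested or visibly multilayered objects, and measure each diameter at the equator before adding polymer. Matching the polymer solution's osmolarity to the bath will keep shrinkage from being mistaken for an adsorption effect.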